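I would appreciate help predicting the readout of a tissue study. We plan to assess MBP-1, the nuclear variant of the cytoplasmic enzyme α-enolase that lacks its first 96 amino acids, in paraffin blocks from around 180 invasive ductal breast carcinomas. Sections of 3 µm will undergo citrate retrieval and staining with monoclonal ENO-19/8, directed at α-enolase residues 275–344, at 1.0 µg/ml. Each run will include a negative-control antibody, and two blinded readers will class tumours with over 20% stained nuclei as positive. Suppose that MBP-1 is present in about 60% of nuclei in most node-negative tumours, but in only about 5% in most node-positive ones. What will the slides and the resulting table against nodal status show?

Most node-negative tumours should show staining in roughly 60% of nuclei and score positive, while most node-positive tumours should show only scattered stained nuclei and score negative. Both groups will have cytoplasmic staining. The table should show a strong inverse association between nuclear positivity and nodal involvement, very likely significant with 180 cases.

Residues 275–344 are present in both proteins, so the antibody will also detect α-enolase, and you are relying on location to separate them. Could nuclear full-length enolase spoil that? It would have to produce distinct staining in more than about 15% of additional nuclei in many node-positive tumours to push them over your threshold. The enzyme is predominantly cytoplasmic, and 3 µm sections leave little cytoplasm overlying nuclei, so that is unlikely. Expect negative cells to show counterstained nuclei surrounded by stained cytoplasm.

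With 60% and 5% lying well on either side of the 20% cut-off, your readers should agree on most cases. The exact odds ratio will depend on how many tumours depart from their group's pattern.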